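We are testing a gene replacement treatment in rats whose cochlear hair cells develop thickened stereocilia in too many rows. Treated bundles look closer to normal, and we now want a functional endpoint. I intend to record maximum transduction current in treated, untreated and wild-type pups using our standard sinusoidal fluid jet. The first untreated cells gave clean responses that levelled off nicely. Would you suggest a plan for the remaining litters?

A quick comparison could mistake easier stimulation for a treatment effect. Untreated bundles may move poorly and plateau with channels still unrecruited, whereas tidier bundles give up their full current. More drive is no cure, because it can separate the rows and destroy the response.

In all three groups, raise the sine wave only within the range that leaves bundles cohesive. Then present it as two matching bursts around a sustained deflection toward the tallest row. A 100 ms step at about one quarter of the sine's peak drive is a reasonable first guess. Settle the timing in pilots, and in each cell nudge the step upward until the later response stops gaining.

Tabulate both peak-to-peak currents and the later-to-earlier ratio. Ratios exceeding one mainly in untreated cells would suggest that your original endpoint was biased. Use the largest reproducible current instead, call it a lower bound if unsaturated, and drop sweeps taken after damage.

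Support comes from just one mouse mutant. Interleave sweeps lacking the step to see whether it really causes any increase in your rats.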